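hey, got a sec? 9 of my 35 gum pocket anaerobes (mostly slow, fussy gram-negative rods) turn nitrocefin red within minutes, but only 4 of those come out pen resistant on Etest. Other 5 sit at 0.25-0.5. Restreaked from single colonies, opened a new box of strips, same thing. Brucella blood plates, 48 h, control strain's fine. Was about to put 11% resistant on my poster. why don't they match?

The strips may well be missing resistance. In fastidious anaerobes they tend to read penicillin MICs lower than agar dilution, even when a hardy control is fine, and your five are only a dilution or two from changing category. Slow growth may contribute, though the cause and the size of the gap are uncertain. Alternatively, nitrocefin is very sensitive, and they may make too little beta-lactamase to cross the breakpoint, which fits oral Prevotella carrying cfxA. Your repeats make mixed cultures or bad strips unlikely.

I wouldn't put 11% on its own. CLSI advises reporting beta-lactamase-positive anaerobes as penicillin resistant regardless of MIC. I'd write: "Nine of 35 isolates (26%) produced beta-lactamase and were considered penicillin resistant; four (11%) were resistant by Etest. Strips can miss resistance and susceptible results were unconfirmed, so the true frequency may be higher." Name your breakpoint table, and check that none of the other 26 has a resistant MIC.

If you have time for one more run, use agar dilution on the five and ideally the other 26, since negative nitrocefin doesn't exclude resistance. Spot 100,000 CFU on Brucella agar with 5% sheep blood, haemin, vitamin K1 and doubling penicillin dilutions. Include controls, read at 48 hours and apply the same breakpoint.

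Otherwise, repeat the five strips from fresh growth at McFarland 1 on pre-reduced, supplemented plates, checking at 48 and 72 hours for haze or colonies inside the ellipse. A rising MIC suggests slow growth, but an unchanged one doesn't confirm susceptibility. Add amoxicillin strips with and without clavulanate, since a clear drop shows the enzyme is contributing. If that's inconclusive, cfxA PCR is a useful follow-up, but the poster needn't wait for it.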